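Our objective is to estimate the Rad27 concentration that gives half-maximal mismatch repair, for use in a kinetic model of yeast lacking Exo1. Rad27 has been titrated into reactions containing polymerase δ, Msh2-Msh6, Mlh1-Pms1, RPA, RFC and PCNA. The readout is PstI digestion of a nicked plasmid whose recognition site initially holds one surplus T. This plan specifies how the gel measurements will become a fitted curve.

The usual first choice would be to subtract a parallel titration lacking Msh2-Msh6. We will not, because that complex can restrain strand displacement by polymerase δ. At high Rad27, the supposed blank may even exceed the complete reaction, distorting the fitted midpoint.

That blank also misses false product. PstI incises the shorter strand at an uncorrected +T site, and a close Mlh1-Pms1 incision in the longer strand completes the break with no synthesis.

At each Rad27 concentration, we will therefore do the following.

1. We will pair the complete mixture with one missing polymerase alone, retaining Msh2-Msh6 and the entire incision machinery.
2. We will linearize, digest with PstI and compute 100 × fragments / (fragments + full-length linear DNA).
3. We will tabulate both percentages and fit their difference.
4. We will repeat the pair with Msh2-Msh6(F337A), which limits displacement despite defective mispair binding. Where synthesis-dependent signal persists, we will not attribute it to recognition, and will repeat with less polymerase.

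The midpoint will be treated as approximate, because some background molecules may undergo real repair when polymerase is present.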